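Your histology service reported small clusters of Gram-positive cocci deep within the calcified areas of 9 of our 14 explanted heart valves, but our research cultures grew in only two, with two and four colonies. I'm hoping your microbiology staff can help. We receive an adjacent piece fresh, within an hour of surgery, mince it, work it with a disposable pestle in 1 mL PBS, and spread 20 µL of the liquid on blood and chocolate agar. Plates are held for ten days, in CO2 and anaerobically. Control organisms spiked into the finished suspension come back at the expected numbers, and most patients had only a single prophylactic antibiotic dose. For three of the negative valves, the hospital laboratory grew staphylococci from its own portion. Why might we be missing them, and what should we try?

My best bet is that the cocci are staying locked in the calcified tissue. A disposable pestle barely breaks mineral, and the fragments settle out of the liquid you plate. Your spike shows that free cells survive and grow, but doesn't test their release.

In order of likelihood, I'd address these causes:

1. The bacteria aren't being released. Dissect out the calcified foci, crush them in a sterile steel percussion mortar, then homogenise in 1 mL PBS. With a bead mill, start with a few 2 to 3 mm steel beads and two 20 to 30 second bursts, cooling between them. Alternatively, vortex the crushed material for 30 seconds, bath sonicate for five minutes and vortex again. Check survival with staphylococci added before disruption, on a spare piece.
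2. You are plating too little. At 20 µL, each plate sees 2% of the sample, so one colony represents 50 CFU and low loads are easily missed. Spread 100 to 200 µL per plate, grit included, and put the remainder and all fragments into thioglycollate broth for 14 days.
3. Your piece misses the clusters. Pool several calcified sites from beside the histology block.
4. Some cocci are dead or slow to recover. This is most plausible in patients given longer antibiotic courses. Look for pinpoint small colony variants before discarding plates.

To tell these apart, process the next few valves as usual, then crush the leftover debris and culture it separately, alongside a large volume of the original liquid. Growth mainly from debris points to poor release, while growth from the extra liquid points to volume. Carry a processing blank through, since added handling and broth pick up skin staphylococci.

Ask the hospital how it processed those three valves, and which species grew on plates or only in broth. If cultures stay negative, try 16S or staphylococcal PCR on crushed or EDTA decalcified tissue, although this won't establish viability.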